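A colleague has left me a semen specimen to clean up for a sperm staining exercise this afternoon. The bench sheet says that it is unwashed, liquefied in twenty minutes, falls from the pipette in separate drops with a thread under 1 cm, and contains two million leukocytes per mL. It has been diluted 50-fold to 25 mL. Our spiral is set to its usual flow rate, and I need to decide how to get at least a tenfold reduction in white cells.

Is there any reason to expect the first pass to fail? That happens with unwashed semen of intermediate or high viscosity, where the thread exceeds 2 cm. Something gel-like seems to persist through dilution and drive large cells toward the sperm outlet, so a pass or two is spent conditioning the fluid.

This specimen falls in drops, with a thread under 1 cm. It is low viscosity, and I can expect it to separate straight away without washing or conditioning.

I will take input counts, prime the chip, and run it once at the usual setting, keeping the outer fraction. That should give me about 12 mL. Then I will count sperm and leukocytes and multiply each concentration by the collected volume. If the leukocyte total is no more than a tenth of what I loaded, and there are enough sperm for the slides, I am done. If it is slightly over, I can rerun the outer fraction for ordinary extra purification, provided the remaining 6 mL or so exceeds the dead volume.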